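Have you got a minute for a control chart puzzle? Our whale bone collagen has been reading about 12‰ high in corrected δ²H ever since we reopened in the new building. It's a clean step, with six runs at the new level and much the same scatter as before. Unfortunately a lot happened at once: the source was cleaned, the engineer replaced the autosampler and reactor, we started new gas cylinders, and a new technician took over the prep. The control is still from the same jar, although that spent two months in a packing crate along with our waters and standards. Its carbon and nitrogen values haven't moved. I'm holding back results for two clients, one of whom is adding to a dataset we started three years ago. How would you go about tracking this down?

I'd start by asking the engineer exactly what is in the new reactor. Chromium recovers hydrogen that glassy carbon loses as HCN, and switching to it can raise collagen δ²H by about this much.

Compare raw values, hydrogen yields and calculated exchange fractions across the move, then work through these in order:

- A reactor change should show up as more hydrogen per milligram. Run a caffeine reference against polyethylene, since neither exchanges but only caffeine contains nitrogen. Restore the old setup or cross-calibrate.
- Different drying or air exposure should alter the exchange fraction. Have the technician and an experienced colleague prepare parallel sets, leak-check the autosampler, and standardise transfer times. If the new autosampler equilibrates under vacuum, two hours at 60°C may give only about 6% exchange, against roughly 20% offline. This varies between labs, so measure yours with two waters and check that the spreadsheet isn't using an old fraction.
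- The waters or standards may have changed in storage, so compare them with fresh stocks. The waters would need to drift by nearly 50‰ at 20% exchange, or 190‰ at 6%, to explain everything.

The cylinders should cancel out if you normalise within each run, and moisture picked up by the whale collagen should be dealt with by equilibration and drying.

Keep holding both clients' results, and don't simply subtract 12‰, because the new values may be the more accurate ones. Rerun about ten archived samples spanning the three-year dataset to establish a conversion. If the cause stays hidden, send splits and your control to another lab.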